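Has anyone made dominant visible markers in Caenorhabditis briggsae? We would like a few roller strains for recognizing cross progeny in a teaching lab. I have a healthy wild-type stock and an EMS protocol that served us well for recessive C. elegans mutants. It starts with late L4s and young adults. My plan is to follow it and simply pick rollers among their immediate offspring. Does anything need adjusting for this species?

What stands out is that you are picking in the F1 with a protocol meant for the F2. In a recessive screen, the mutation has already passed through the F1 germline, so L4 treatment is fine. Your rollers have passed no such test. EMS lesions can wait several divisions before becoming mutations, and late exposure can give apparently mosaic animals that roll without transmitting.

Treat L2s instead, allowing fixation while the parental germline multiplies. Hatch bleached eggs overnight without food, feed them, and treat after the first molt. Time that molt in your stock by the pause in pumping and movement. Use many parental plates, search the whole brood, and single several rollers per positive plate, ultimately keeping one line from each. Large jackpots should be uncommon.

A fully dominant heterozygote should give about three-quarters rolling offspring. This advice rests on limited C. elegans evidence, so check it in briggsae by dividing transmitting rollers by fertile rollers. If the fraction is low, go younger.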